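Dear student,

A hasty reader takes immune cells in a collagen droplet, with equal attractant inside and outside, to show movement without guidance. Yet they can still drift outward, possibly because collagen holds some attractant and leaves a faint gradient. Subtract that drift and you underestimate directed migration. Any blank containing a little of the real effect does this, and small responses suffer most.

Now to your plan.

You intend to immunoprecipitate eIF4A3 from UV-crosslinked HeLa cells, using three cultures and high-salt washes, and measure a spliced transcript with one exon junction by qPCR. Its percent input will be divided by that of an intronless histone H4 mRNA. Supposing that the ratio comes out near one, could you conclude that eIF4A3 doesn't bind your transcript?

Your H4, like the uniform droplet, is a blank by design rather than by measurement. Binding to it corresponds to the drift, and your division to the subtraction. A ratio of one could mean that both RNAs are bound, so you might report a false absence.

Although splicing deposits the exon junction complex, eIF4A3 and Casc3 also crosslink above control to intronless RNAs as a class. Some look negative in other labs' qualitative assays, so find out about yours. Run an equal amount of matched IgG on the same lysate, and divide each amplicon's specific recovery by its own IgG recovery. Repeat after confirmed eIF4A3 depletion. Regard H4 as a weakly bound comparison unless it lies near IgG and stays put.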